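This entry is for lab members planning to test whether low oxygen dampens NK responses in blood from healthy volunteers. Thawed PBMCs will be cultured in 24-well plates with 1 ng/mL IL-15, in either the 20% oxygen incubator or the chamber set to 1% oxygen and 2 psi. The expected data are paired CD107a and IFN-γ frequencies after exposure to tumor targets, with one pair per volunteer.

1. Schedule the challenge for day 3, because both markers are suppressed then. Do not extend the culture to strengthen the effect. At day 7, CD107a no longer differs and IFN-γ favors hypoxia.

2. Use unfractionated PBMCs and K562 targets. NK enrichment removes the IFN-γ deficit, and antibody-coated Raji targets expose only the CD107a deficit.

3. Incubate for five hours in each plate's original atmosphere, so that oxygen stays consistent. Add anti-CD107a at the start to catch degranulation, and add secretion inhibitors after an hour to retain IFN-γ for staining.

4. Subtract target-free values from stimulated values in the live NK gate to isolate the response to K562.

5. Record both arms and each volunteer's hypoxia/normoxia ratio, since a ratio alone hides a sagging control.

6. Measure target death before writing that killing is affected or preserved, because hypoxic enriched NK cells kill poorly even once CD107a is normal. For that claim, image enriched cells with targets at 2:1 for up to 48 hours at 20% oxygen. Otherwise, report your result as day-3 degranulation and IFN-γ responses.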